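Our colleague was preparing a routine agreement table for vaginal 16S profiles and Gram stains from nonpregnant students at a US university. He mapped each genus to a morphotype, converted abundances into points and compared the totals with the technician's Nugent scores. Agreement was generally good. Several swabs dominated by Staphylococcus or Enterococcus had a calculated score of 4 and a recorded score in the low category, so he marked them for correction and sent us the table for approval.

Such pairs arise because sequencing reports each taxon's share of the reads, while a technician counts selected cell shapes per field. Cocci earn no points. A slide crowded with them can score 2 if it also shows one to four Lactobacillus-like rods per field and no other scored forms. Other Gram-positive cells might also be counted as lactobacilli. Neither explanation has been tested, but Enterococcus and Staphylococcus communities most often do score 0–3.

The recorded scores should therefore stand for now. His calculation awarded four points by assuming that scarce Lactobacillus reads meant no visible rods. He should rebuild the expected column by subtype.

First, he should align taxon names with a fixed reference such as VALENCIA, so that assignments do not shift with the samples included. For each sample's proportions p and each centroid's proportions q, he should compute θ = Σpq / (Σp² + Σq² − Σpq) and choose the largest, examining poor or nearly equal matches. Grouping by dominant taxon is a provisional substitute if centroids are unavailable.

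Next, he should separate the mixed C0, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4 subtypes of IV-C. The group as a whole gives varied scores, but the expected entry for C2 and C4 is 0–3, with higher results possible.

He should then cross-tabulate subtypes and blinded scores, showing how many students contributed to each cell. Slides that still disagree deserve another look, with rods and cocci recorded separately, before anyone alleges an error. Any outside comparison requires checking whether intermediate means 4–6 or 4–7. Vaginal pH can only lend support, because C2 and C4 commonly fall on either side of 4.5.

Finally, his report should say that expectations for these rare subtypes rest on limited evidence, and that their low scores demonstrate neither Lactobacillus dominance nor good health.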